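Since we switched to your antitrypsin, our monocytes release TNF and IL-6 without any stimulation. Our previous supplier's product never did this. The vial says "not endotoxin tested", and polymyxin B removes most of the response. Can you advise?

The likeliest cause is endotoxin in the antitrypsin, and I'm sorry it has disrupted your experiments. Polymyxin B neutralises LPS, so your result points strongly that way. Untested material cannot be assumed suitable for monocytes, which respond to tens of picograms of LPS per mL. The remaining response could be incomplete neutralisation or another bacterial contaminant, such as lipoprotein.

Please stop using this lot on cells. To confirm, test it alongside your previous product and diluent in an LAL or recombinant factor C assay, with a spike recovery control. A TLR4 inhibitor such as TAK-242 will help show whether the residual response is also due to LPS.

The best fix is a low-endotoxin or pharmaceutical grade with a lot-specific certificate. Aim for less than about 0.01 EU/mL in the final culture, which means 0.01 EU/mg if you dose at 1 mg/mL. Your previous product is the quickest fallback. If you must use this stock, endotoxin removal resin may help, but recheck endotoxin, protein concentration and inhibitory activity afterwards. Routine polymyxin B is not a reliable substitute.

Send us the lot number, working concentration and polymyxin data so that we can investigate and discuss a replacement or credit. Experiments already run with this lot should be repeated, including those with deliberate LPS stimulation, because earlier endotoxin exposure can induce tolerance and mimic an anti-inflammatory effect.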